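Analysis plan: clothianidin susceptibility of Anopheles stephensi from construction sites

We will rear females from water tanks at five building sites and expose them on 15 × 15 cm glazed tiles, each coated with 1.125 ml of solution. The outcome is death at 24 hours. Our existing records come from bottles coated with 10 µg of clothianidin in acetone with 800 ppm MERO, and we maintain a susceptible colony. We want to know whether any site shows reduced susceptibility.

Field mortality will be interpreted only after both adjuvant and insecticide have been calibrated on tiles. Our bottle dose corresponds to 0.357 mg/m². Matching that figure would be reasonable for an insecticide in plain acetone, but compounds requiring MERO can be around 10–200 times less potent on tiles. Most susceptible females would probably survive it.

Diluent. We will settle MERO first, starting at 2000 ppm and accepting that level if MERO-only controls show that it is tolerated. This choice matters much more on tiles than in bottles. For planning, we expect an LC50 of the order of 1 mg/m² at 2000 ppm and tens of mg/m² at 800 ppm. These expectations have a narrow evidence base and will guide range-finding only.

Calibration. Colony females will receive 500, 100, 20, 4, 0.8, 0.16, 0.032 and 0.0064 mg/m², with one hour of drying and 30 minutes of exposure. With our volume and area, each coating concentration in mg/ml is the surface dose divided by 50. We will add doses across the transition and repeat on three independently coated batches. Each must plateau near 100% mortality before we proceed.

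Screening dose. We will fit a binomial model of mortality against log dose, allowing for batch, and estimate the LC99.9 with its interval. Twice that estimate will be the provisional discriminating dose. MERO, volume and timings will not change afterwards.

Field comparison. Every session will include field and colony females on tiles and in standard bottles, plus diluent controls. Bottles need the colony too, because they can also leave susceptible survivors under altered conditions such as shortened drying. Colony survival at the discriminating dose will trigger an assay investigation, using topical application where needed to distinguish delivery failure from resistance.

Reporting. We will give each site's mortality with confidence intervals. Tile findings will be labelled exploratory, since no validated discriminating dose exists, and resistance status will be assigned from the standard bottles.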